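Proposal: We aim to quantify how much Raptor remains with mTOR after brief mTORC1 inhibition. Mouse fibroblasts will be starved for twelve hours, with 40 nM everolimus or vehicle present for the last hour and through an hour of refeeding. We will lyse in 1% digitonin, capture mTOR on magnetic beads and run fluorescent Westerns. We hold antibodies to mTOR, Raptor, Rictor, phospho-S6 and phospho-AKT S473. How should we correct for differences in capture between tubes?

Review: Antibody chains often obscure bands in such blots, but mTOR and both partners run far above them. The harder matter is choosing a reference that the treatment leaves alone, when the drug's reputation for selectivity comes from another kind of measurement. Phosphorylation sums up kinase activity, phosphatases and feedback. A pull-down counts what stays attached through lysis and washing. Either can shift without the other.

Rictor will look like the natural choice, since it rides on the same bait and mTORC2 signaling withstands short rapalog treatment. Yet under your conditions everolimus reduces the recovery of Rictor as well as Raptor, with phospho-AKT unchanged. The mechanism is unresolved. Dividing by Rictor would therefore understate the Raptor loss, and using it to judge capture could lead you to discard good treated samples.

Use the precipitated mTOR in each lane as the reference. Calculate Raptor/mTOR and Rictor/mTOR separately, and express each as a fraction of its matched vehicle value, expecting both to be below one. Collect four or more biological replicates, since one blot can miss a modest drop. Run phospho-S6 and phospho-AKT on the same lysates as separate measures of signaling, and confirm the lower Rictor association by precipitating Rictor and blotting for mTOR.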